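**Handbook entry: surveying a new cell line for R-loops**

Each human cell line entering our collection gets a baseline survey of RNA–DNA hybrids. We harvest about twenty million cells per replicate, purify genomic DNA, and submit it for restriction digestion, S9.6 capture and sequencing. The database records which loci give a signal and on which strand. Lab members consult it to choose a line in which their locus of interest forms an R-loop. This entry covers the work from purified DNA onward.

The survey signal arises when S9.6 binds a hybrid and carries the attached DNA onto beads. After restriction digestion, that DNA includes neighboring duplex, so peaks are broad and tend to finish at restriction sites. This becomes an error if someone needs the hybrid's true limits. Such projects require mung bean nuclease (5 U in 100 µl, 37 °C, overnight), for which S1 is not interchangeable. Our database holds only locus and strand, and the harvest supplies ample DNA, so follow the ordinary restriction protocol.

1. **Digest with the standard restriction cocktail.** Use the same enzymes for every line, because a common fragment pattern makes the records comparable.
2. **Inspect an aliquot on a gel.** Incomplete cutting can make one preparation behave differently from another.
3. **Extract with phenol-chloroform and set aside input DNA.** Extraction removes the enzymes. The input reveals copy-number differences, which are common in cell lines and can resemble enrichment.
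4. **Pretreat a matched portion with RNase H.** This destroys the RNA in hybrids, so any signal that survives should not be entered as an R-loop.
5. **Sonicate to approximately 250 bp.** Fragments of this length suit library preparation and sequencing.
6. **Capture both portions with S9.6.** Keep antibody amounts and washes identical so that the control differs only in its pretreatment.
7. **Make and sequence single-stranded DNA libraries.** These preserve the identity of the strand that was paired with RNA. Sequence the input as well.
8. **Call peaks against input on each strand.** Require agreement between replicates and sensitivity to RNase H, since colleagues will choose their cells from these calls.
9. **Enter the locus and strand of each accepted peak.** Wide peaks with edges at restriction sites are normal for this survey and give no reason to repeat it.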